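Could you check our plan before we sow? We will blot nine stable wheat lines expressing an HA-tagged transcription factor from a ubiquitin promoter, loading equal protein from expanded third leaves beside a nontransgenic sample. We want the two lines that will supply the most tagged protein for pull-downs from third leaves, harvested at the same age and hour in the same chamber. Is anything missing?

Cross-reacting bands are the common concern, and your nontransgenic lane will identify those.

Choosing lines on a leaf blot did make me pause, because abundance reflects breakdown as well as synthesis, and one tissue can misrepresent another that degrades the protein at a different rate. Wheat PLATZ1 can be absent from leaf blots, probably through proteasomal turnover, while accumulating in apices and young stems. People studying it need to sample those tissues, and investigate blanks with MG132 in living cells.

That error requires a difference between the tissue screened and the tissue that matters, and you have none. Your pull-downs will use the same kind of leaf under the same conditions, so the blot measures exactly the supply available to them. Run the screen as written, and take the two lines with the strongest specific bands.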